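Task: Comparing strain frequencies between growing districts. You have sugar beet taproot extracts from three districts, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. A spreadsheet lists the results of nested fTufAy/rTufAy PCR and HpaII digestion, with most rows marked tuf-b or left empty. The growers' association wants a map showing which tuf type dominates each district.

Most people would calculate percentages from the completed rows. That can omit almost half the infections and map the wrong dominant type, since tuf-d resembles tuf-b after HpaII digestion.

Fill the gaps first. Take the original extracts that gave weak or absent bands through fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1. Most should amplify, but recovery may vary regionally, so tally it by district. Cut both old and new products in separate HpaII (37°C) and TaiI (65°C) reactions, scoring against references amplified with the same primers. Map those calls, and show any remaining untyped roots.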